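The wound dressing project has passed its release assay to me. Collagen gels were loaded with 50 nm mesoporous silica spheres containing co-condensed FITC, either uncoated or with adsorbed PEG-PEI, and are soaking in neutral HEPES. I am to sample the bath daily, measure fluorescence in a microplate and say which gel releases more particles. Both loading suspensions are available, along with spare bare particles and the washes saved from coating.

Fluorescein embedded in mesoporous silica can become roughly 5 to 20 times dimmer when PEG-PEI adsorbs. Raw readings could therefore make equal release look very unequal. A positive zeta potential might suggest brightening, but it does not describe the dye's surroundings. PEI may trap protons there, although quenching by amines and dye loss are also possible.

I will plan for a twentyfold drop with spheres this small. The range has little evidence behind it and may not fit our polymer loading, so my first job is to check it.

1. I will take bare particles through the same incubation and washes as the coated ones, leaving out the polymer. I will check the supernatants from both for lost dye.
2. I will read both formulations at equal silica concentration, choosing one gain that covers them, and calculate R = (coated − blank)/(bare − blank).
3. I will make standards from each formulation's own loading suspension, diluted in bath liquid from a particle-free gel. That liquid will also be my blank.
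4. I will add NaOH to 1 M to samples, standards and blanks alike, and rock them overnight. This dissolves the silica and puts all the dye in a common alkaline environment, improving detection. Together with the separate standards, it matters most for a fair comparison.
5. I will read everything at about 490 nm excitation and 520 nm emission. Concentration is (signal − blank)/slope from the matching curve, and multiplying by bath volume gives the amount present.
6. I will determine R again after digestion. Movement towards 1 would point to the dye's environment, whereas a lasting gap would suggest dye loss.

My report must say that digestion counts all dye, so a weak bath signal might be free label. If we later image cells on these dressings, R will not give uptake ratios, because intracellular pH shifts brightness again. That would need a pH-insensitive label or a label-free method.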